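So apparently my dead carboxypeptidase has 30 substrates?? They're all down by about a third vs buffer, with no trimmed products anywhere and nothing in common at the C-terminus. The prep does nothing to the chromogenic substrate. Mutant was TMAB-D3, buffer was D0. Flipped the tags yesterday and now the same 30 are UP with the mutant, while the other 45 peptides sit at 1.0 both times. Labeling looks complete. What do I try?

Your mutant does look dead. The effect follows the tag: those 30 peptides are low in D3 whichever sample carries it. With labeling complete, my best bet is a side reaction from the D3 batch, most likely iodination caused by iodine carried over from its synthesis with methyl iodide.

First check whether the 30 contain tyrosine, histidine or cysteine anywhere in the sequence, while the other 45 mostly don't. Then search your existing files for their D3 forms plus 125.90 or 251.79 Da (iodinated tyrosine or histidine, usually eluting later) or 25.00 Da (cyanylated cysteine). Finding those mainly with D3 in both runs settles it.

If they're absent, look for an extra D3 tag (about 130.12 Da), meaning a tyrosine ester that fresh hydroxylamine at pH 9 should remove. Next try oxidation (15.99 Da) on methionine or tryptophan, then an open search.

At the bench, split the library without any enzyme, label with D0 and D3, and pool equally. The same 30 should drop. For iodination, cyanylation or oxidation, replace the D3 or switch to another tag that passes this test, then repeat with active enzyme as a positive control. Adding more of the suspect reagent would make things worse.

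You can also salvage what you have. Exclude every peptide containing tyrosine, histidine or cysteine, whatever its ratio, and report them as untested. The unmodified form is the one depleted, and side products can escape detection. As a rough check, take the geometric mean of each peptide's mutant/buffer ratios from the two runs. Ratios of 0.67 and 1.5 give 1.0, but the bias cancels only if the loss was the same both times.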